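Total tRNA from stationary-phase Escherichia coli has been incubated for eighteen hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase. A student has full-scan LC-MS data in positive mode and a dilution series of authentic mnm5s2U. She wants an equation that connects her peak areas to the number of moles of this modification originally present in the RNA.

First extract m/z 458.1 ± 0.2 across the run, because extensive digestion can release mnm5s2U as an unidentified product 154 Da heavier. The evidence is limited, so confirm it by fragments, isotopes and an enzyme blank.

Residues end up free (304.096), in that product, or in a dinucleotide (610.121). Each form gives area A = Rn, where R is its response factor and n its amount. Conservation gives:

n(total) = A(304)/R(304) + A(458)/R(458) + A(610)/R(610).

Neither a vanishing third term nor good spike recovery makes the second zero. Her standard supplies only R(304), so assuming equal responses is semiquantitative.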